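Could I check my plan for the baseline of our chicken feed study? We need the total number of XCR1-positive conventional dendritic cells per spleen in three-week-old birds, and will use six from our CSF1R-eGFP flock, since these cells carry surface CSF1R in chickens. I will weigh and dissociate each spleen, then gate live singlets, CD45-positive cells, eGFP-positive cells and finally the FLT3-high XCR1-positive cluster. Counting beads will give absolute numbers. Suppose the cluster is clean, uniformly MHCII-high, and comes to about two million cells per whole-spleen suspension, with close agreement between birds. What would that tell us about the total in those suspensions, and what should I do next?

A clean FLT3-high, XCR1-positive, uniformly MHCII-high cluster would persuade me that the counted cells are conventional dendritic cells. But a total also requires that none were discarded upstream, so I want to walk back through the gates.

Dissociation can leave dendritic cells behind, though that affects how the suspension relates to the intact spleen, and the question here is about the suspensions. Beads should give sound absolute numbers with known volumes. Live, singlet and CD45 gates are conventional, and I see no particular reason for them to remove a substantial share of viable cells of this type.

The eGFP gate is different. Its justification is that these cells carry surface CSF1R, yet eGFP reports the activity of a transgene, which need not match the endogenous protein in every cell. Its regulatory sequences may behave differently with maturation, or expression may be silenced in some cells. Any eGFP-dim or negative dendritic cells would be gone before I ever saw the FLT3 and XCR1 plot. The survivors would still look clean and MHCII-high, and six birds from one line could all lose a similar fraction, so their agreement would not reassure me. Nor does two million sounding plausible establish completeness.

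Fortunately, the excluded events will be in the same files. FLT3 and XCR1 define the population without the reporter, so recovering them costs no extra birds or staining.

I would read two million as the eGFP-positive count and a lower bound on the total in those suspensions. Reporter-negative cells are a real risk, though I cannot predict their share. Next, regate the same files from live CD45-positive singlets directly to FLT3-high XCR1-positive cells, without the eGFP gate, confirm they are MHCII-high, and use that bead-based count as the baseline.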